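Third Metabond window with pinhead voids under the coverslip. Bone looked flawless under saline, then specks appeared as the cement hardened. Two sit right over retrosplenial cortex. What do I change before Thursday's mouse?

I'd switch to NOA61 optical adhesive under the glass. Metabond can develop voids as it hardens, too late to fix, whereas NOA61 stays liquid until you cure it. Lower the coverslip onto a small central drop on dry bone, fill from the edges and remove every bubble. Shield the eyes and UV cure just until solid, about 2 to 5 minutes. Results vary between labs, so try it on a cadaver first.

If you can't get it by Thursday, use a colder, runnier Metabond mix on a sealed skull. The likely causes are:

- Air gets trapped during mixing or placement, leaving round bubbles at varying depths. Chill the dish, stir gently and immediately lower the glass edge first onto one generous drop.
- Cement shrinks or the glass springs back, leaving gaps directly beneath it. Leave excess around the rim and hold with light, steady pressure until set.
- Air or fluid escapes from the bone, leaving specks at its surface, often near sutures. Saline hides this. Stop all oozing, dry the skull and let a very thin cyanoacrylate coat cure, checking that it stays clear before cementing.

Before Thursday, focus through an existing window to find the specks' depth, then cement a coverslip to a slide. Voids there implicate the cement or its handling, while a clean slide points to bone. During surgery, inspect while the cement is fluid and reseat if needed.

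For the current mouse, mask the two spots, or exclude it from retrosplenial analysis if they cover much of that region.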